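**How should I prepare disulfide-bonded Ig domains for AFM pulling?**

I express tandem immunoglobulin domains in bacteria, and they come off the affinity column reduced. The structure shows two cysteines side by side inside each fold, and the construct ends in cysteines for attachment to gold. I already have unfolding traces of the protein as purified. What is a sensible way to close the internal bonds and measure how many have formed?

**Best answer**

Use peroxide with a copper catalyst. Peroxide by itself handles surface cysteines, but can leave interior pairs mostly reduced after days, probably because the fold keeps it out. Close spacing and free-thiol rate constants won't predict your yield, and waiting in the fridge is unlikely to help.

1. Remove reductants and chelators, especially EDTA, which ties up copper. Save some untreated protein.
2. Add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%, and leave overnight. Try aliquots at 4 °C and room temperature, since stubborn domains may need warmth and may still convert incompletely.
3. Add TCEP to 20 mM for 30–60 minutes on ice. Your gold-binding thiols come back, while well-buried bonds stay closed.
4. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.
5. Predict the step for each possible pairing. Subtract about 0.4 nm of contour length per enclosed residue, then convert to extension at your force. For titin at 100–170 pN, expect roughly 26 nm when reduced, 10 nm with strands B and F linked, and 6 nm with B and G linked.
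6. Pull both samples, and divide shortened unfolding steps by all unfolding steps to get the oxidized fraction. Exclude delayed steps near 4 or 17 nm, which arise when a third cysteine rearranges the bond. Pull hard and long enough to open reduced domains, which can be stronger, or you will overstate conversion.

These conditions rest on a few titin constructs, and the contributions of copper and temperature haven't been separated, so let your aliquots guide you. Check intact mass and aggregation, because copper with peroxide can damage side chains. If your desired bond is exposed, skip TCEP, and you may not need copper either. Finally, cells may form different pairings from those you get in a tube.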